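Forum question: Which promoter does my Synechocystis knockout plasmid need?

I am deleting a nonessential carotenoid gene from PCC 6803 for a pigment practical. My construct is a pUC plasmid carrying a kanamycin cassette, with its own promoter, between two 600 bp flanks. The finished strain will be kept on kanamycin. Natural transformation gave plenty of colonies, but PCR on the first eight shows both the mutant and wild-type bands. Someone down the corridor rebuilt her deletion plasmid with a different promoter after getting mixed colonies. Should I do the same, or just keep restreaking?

Best answer: Keep restreaking. Mixed colonies are normal at this stage.

Promoter choice becomes critical when you make markerless edits with inducible Cas9. There, leak kills transformants, while too little induced nuclease fails to clear the roughly twenty chromosome copies. That calls for a strong promoter with a tight switch, such as Ptrc with riboswitch B, and a way to remove the replicating vector afterwards.

Your construct puts a resistance cassette into the chromosome and encodes no nuclease. Nothing is cutting, so there is no expression level to balance. The cassette has entered some chromosome copies, and continued selection will favour descendants that inherit more of them. Proceed in the usual way.

1. Streak four to six independent transformants for single colonies on BG-11 agar with the kanamycin concentration you used for selection.
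2. Grow them at about 30 °C in moderate light until colonies can be picked, usually in one to two weeks. Keep the light low if the pigment change makes them sensitive.
3. Restreak single colonies on increasing kanamycin, for example 25, 50 and then 100 µg/mL. Keep each previous plate as a backup.
4. After each round, run PCR with primers outside the flanks. Also use a pair inside the deleted region, which detects remaining wild-type copies more sensitively. Include wild-type DNA and a no-template control.
5. When the wild-type product has disappeared, grow the clone for a few passages without antibiotic and repeat the PCR. The product should stay absent.
6. Sequence both junctions and freeze at least two independent clones.

Several rounds are commonly needed. If the wild-type band persists well beyond that, check whether the gene matters under your lighting and growth conditions. You need no curing step, because pUC does not replicate in Synechocystis.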